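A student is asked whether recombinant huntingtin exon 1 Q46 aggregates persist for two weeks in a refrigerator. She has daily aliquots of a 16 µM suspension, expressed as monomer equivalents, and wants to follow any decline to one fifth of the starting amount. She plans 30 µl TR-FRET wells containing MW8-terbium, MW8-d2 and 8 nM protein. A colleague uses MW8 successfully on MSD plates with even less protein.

Question 1. Her wells are unwashed, while her colleague's are washed. Why does that matter at 8 nM?

Answer. Washed electrochemiluminescence reaches picomolar levels, but MW8/MW8 TR-FRET needs roughly 40 nM and spans about two log units. A likely reason is that FRET requires closely spaced antibodies and is read against unbound label. Her fresh and aged samples would probably both look blank.

Question 2. What should each well contain?

Answer. One fifth of the starting concentration must remain several times above 40 nM, so 800 nM is suitable, leaving 160 nM. She should dilute tenfold and combine 15 µl with 15 µl antibody mix. Scaling from 1 ng donor and 10 ng acceptor per 6 µl gives 5 ng and 50 ng.

Question 3. How can she verify that choice?

Answer. The limit is thinly documented, so she should titrate twofold from a few micromolar to about 20 nM. Her own limit is the concentration giving the blank mean plus three standard deviations. Signal should be proportional across 160–800 nM. Antigen excess becomes a suspect if dilution raises the signal.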